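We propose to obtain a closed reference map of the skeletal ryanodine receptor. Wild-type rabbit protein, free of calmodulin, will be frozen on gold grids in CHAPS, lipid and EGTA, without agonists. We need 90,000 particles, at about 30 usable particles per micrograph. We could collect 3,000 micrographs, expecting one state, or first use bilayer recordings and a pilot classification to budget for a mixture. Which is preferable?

I considered whether the solubilising agent, being in such excess, might influence the state that you capture. Bulk additives can disturb systems with little stability to spare. The solvent DMSO, for example, inhibits the enzyme RNase P in a low-salt assay with a near-natural substrate, at levels that a simplified, high-salt assay tolerates.

CHAPS preparations do favour receptor opening, probably through the detergent, and can leave a sensitized mutant mostly open without agonist. But that outcome needs a closed state that is already weakened. Your protein is wild type, with calcium chelated and no activator or calmodulin, and under those conditions it stays closed in CHAPS.

Take the first option. Collect the 3,000 micrographs, discard damaged particles in the ordinary way, and refine the single closed class.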